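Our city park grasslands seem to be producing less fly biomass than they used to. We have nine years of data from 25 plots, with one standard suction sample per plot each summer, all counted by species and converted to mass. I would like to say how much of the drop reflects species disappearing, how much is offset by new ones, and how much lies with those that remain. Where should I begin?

Begin by randomly splitting each sample's flies into halves, A and B. Calculate lost, gained and shared-species biomass change between them, in both directions. This is your zero-year point, showing what sampling alone produces. Then compare those same halves across years, A with A and B with B, and see how each component departs from that point as the gap lengthens. Reshuffling pooled years would build the real decline into your baseline and hide it. Halves are only lightly validated and may understate noise in clumped flies, so compare them with a few true duplicates.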